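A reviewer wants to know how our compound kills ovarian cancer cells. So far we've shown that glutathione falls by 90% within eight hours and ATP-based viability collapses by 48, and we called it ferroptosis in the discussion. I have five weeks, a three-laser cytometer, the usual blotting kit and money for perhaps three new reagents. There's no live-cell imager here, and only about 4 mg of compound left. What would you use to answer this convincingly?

I would buy liproxstatin-1, deferoxamine and C11-BODIPY 581/591. Glutathione loss and falling ATP don't establish ferroptosis, but lipid oxidation before death, with rescue by both a radical trap and an iron chelator, would be convincing.

Start with rescue in two lines, using a dose that kills about 80%. Add 1 µM liproxstatin-1 or 25 to 100 µM deferoxamine alongside it, with inhibitor-only controls because deferoxamine itself can be toxic. Count dead cells by DAPI or propidium iodide uptake at 24 and 48 hours, including floaters, in three independent experiments.

Next, measure C11-BODIPY oxidation (2 µM, 30 minutes) in live-gated cells at about 8, 16 and 24 hours, with and without the inhibitors. Borrow RSL3 or erastin as a positive control. Glutathione should still fall under liproxstatin-1, placing its loss upstream.

Blot for GPX4, cleaved PARP and cleaved caspase-3, with an apoptosis-positive control. If rescue fails and caspases are cleaved, borrow Z-VAD-FMK, test it at 20 to 50 µM, and revise the claim. Be wary of N-acetylcysteine rescue, since it may simply inactivate an electrophilic compound.

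Use 96-well and 24-well plates and single-use DMSO aliquots. At a molecular weight of 400, 4 mg makes a litre of 10 µM medium. Doing the rescue in week one leaves time to change course.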